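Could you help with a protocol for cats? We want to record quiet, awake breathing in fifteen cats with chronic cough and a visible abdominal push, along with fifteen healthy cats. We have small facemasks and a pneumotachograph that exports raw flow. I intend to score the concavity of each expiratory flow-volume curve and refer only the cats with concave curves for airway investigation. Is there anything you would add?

I would add measurements against time and change the referral rule. Small dogs with severe bronchomalacia and expiratory effort exhale quickly, then spend about three quarters of expiration in a low-flow tail, without scooping or flattening of the loop. The tail carries so little air that a volume axis barely shows it, and concavity indices fail to separate those dogs from healthy ones. The pattern is established in dogs, so for your cats assume only that a curve without concavity cannot clear the airways.

1. Give each cat several minutes to accept a quiet room and a snug mask, and keep its head neutral.
2. Sample at 200 Hz through a calibrated pneumotachograph sized for cats. Keep 5–10 repeatable, artifact-free breaths.
3. Plot flow against time and volume against time beside every loop. Look for early emptying followed by prolonged low flow. Where a tail looks doubtful, reseat the mask, re-zero the signal and record again.
4. Find the moment after peak expiratory flow when flow drops below 25% of that peak. Divide the time from there to end expiration by total expiratory time. A long tail raises this fraction.
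5. Integrate flow so that volume falls from tidal volume to zero during expiration. Divide the area under this volume-time curve by tidal volume times expiratory time, and multiply by 100. Early emptying lowers this percentage.
6. Compare both indices with those of your healthy cats. The starting cutoffs for dogs, a fraction above 0.14 or an area of 31% or less, are unvalidated, so let your controls supply the feline comparison.
7. Report a tail as a breathing pattern and leave any diagnosis of airway collapse to bronchoscopy, since active expiration from other respiratory diseases might produce the same trace.

Keep your concavity score, report both time indices beside it, and refer all fifteen coughing cats for airway investigation on the strength of their signs.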